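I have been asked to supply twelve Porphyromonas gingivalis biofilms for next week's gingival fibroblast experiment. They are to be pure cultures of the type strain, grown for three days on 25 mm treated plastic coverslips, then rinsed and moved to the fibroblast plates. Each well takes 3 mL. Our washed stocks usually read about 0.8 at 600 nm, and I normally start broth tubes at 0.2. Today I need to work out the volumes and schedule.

I should leave my broth habit out of this. A start of 0.2 helps a slow anaerobe get going, but I need cells that stay on plastic. With this strain alone, heavier seeding can give less biofilm or none. I will use 0.01, which establishes well despite daily feeding.

1. I will pre-reduce brain heart infusion with hemin and menadione for at least 48 hours and grow a 48-hour anaerobic starter.
2. I will wash the cells once in PBS, resuspend them in the reduced medium, and read the A600.
3. To allow for spares, I will prepare 48 mL. If the stock reads 0.8, I need 0.01 × 48 ÷ 0.8 = 0.6 mL, plus 47.4 mL of medium.
4. I will dispense 3 mL per coverslip and incubate anaerobically for 72 hours, exchanging about 2.25 mL each day.
5. Each coverslip will get one gentle PBS rinse before transfer.

The disadvantage of dense seeding is a single laboratory's observation, with no established cutoff or cause. Before committing the fibroblasts, I will therefore run 0.003, 0.01, 0.03, 0.1 and 0.3 from three separate cultures. I will choose by crystal violet retained after rinsing, minus the signal from a medium-only coverslip. Species-specific qPCR will provide a second reading, although it also counts dead cells and extracellular DNA.

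If I find bare plastic under turbid medium, I will suspect attachment and lower the inoculum before considering raising it. If the medium is clear too, I will check that the starter was alive and the chamber stayed anaerobic. Any later change of strain, medium, surface or growth time means running the density series again.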